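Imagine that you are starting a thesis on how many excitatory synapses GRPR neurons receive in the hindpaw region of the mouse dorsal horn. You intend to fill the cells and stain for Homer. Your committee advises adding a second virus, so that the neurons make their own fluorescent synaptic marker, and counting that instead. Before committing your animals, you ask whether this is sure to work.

Think first about what you get without it. Many synapses on these neurons show very little Homer, and you are likely to scroll straight past some. The surrounding tissue won't warn you, because it generally stains better. Even Homer1 mRNA looks normal.

So will the second virus, Cre-dependent PSD95-tagRFP, let you see such sites? Yes. It labels most spines, and it reveals sites where you can hardly make out Homer. Does that guarantee the exact native number? No. The two markers' counts haven't been tested side by side, and making extra PSD95 might change the synapses.

Here is what you do. Inject it into the cord of GRPR-CreERT2 mice along with your GFP virus. Give tamoxifen four or five days on, and wait two weeks to fix. Accept only dendrites showing both colours. Pick the red puncta in spines and shafts before you look at the glutamatergic boutons, then check that they face each other. Compare spine density with animals given GFP alone. Take your committee's advice, and count the tag.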